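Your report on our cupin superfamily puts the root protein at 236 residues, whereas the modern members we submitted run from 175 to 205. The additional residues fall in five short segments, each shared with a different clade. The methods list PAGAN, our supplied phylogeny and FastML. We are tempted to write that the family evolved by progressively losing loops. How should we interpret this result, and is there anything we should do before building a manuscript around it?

The long root is more likely a reconstruction artefact than evidence of loop loss, so please hold off on that claim. It exceeds your longest modern protein by 31 residues, and a segment confined to one clade is more simply explained by one insertion there than by repeated losses elsewhere. Alignment errors and gap inference can push such insertions back to the root, even with a phylogeny-aware aligner like PAGAN, combining loops that never coexisted.

Before writing, I would do the following:

- Check that the 236 residues come from FastML's output with indels reconstructed. Then compare each segment's probability at the root with the parsimony result, which is the quickest test.
- Inspect those columns for stray residues from other clades, since a few misaligned sequences can make an insertion look ancient.
- Check whether your phylogeny also guided PAGAN. In divergent, indel-rich families with rapid early splits, even a correct guide tree can worsen its root while helping younger nodes. To see whether that applies here, let PAGAN build its own, keeping your phylogeny for FastML.
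- Repeat the reconstruction with MAFFT E-INS-i, PRANK (which does tend to benefit from your tree, and is less prone to inflating length) and a structure-guided alignment, adding outgroups and testing alternative roots where possible.
- Plot length against node depth. Steady growth beyond the modern range is a warning, and simulating families with balanced insertions and deletions will show whether the pipeline creates that trend.

A segment that survives these checks and occupies the same structural position in outgroups is a credible loss. Otherwise, use the shorter root and report the loops as probable lineage-specific insertions, which could be an interesting story itself.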